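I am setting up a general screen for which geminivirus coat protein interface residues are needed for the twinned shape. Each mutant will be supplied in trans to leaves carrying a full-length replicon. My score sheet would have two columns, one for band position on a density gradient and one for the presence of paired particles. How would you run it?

A quick verdict from those columns could list essential residues as dispensable. In this system, begomovirus interface mutants can match wild-type banding and produce many pairs of isometric shells while yielding no geminates. Treat each new mutant's pairs as undecided. Process wild type alongside every batch, dialyse the peaks and examine coded negative-stain electron micrographs. Add a column for the frequency of pairs with a straight dividing line across their entire width, and mark a mutant defective when wild type shows these and it does not.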